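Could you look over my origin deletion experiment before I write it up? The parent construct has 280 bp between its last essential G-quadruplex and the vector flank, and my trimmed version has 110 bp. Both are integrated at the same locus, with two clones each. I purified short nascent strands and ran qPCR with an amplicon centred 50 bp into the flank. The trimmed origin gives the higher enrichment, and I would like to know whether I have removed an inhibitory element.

Nascent strands accumulate as a peak around the initiation site, and each amplicon reads just one point on it. Your parent was read 330 bp from the G-quadruplex and your deletion at 160 bp. Such a move can alter signal roughly twofold, even with long strands, so remeasure before proposing an inhibitor.

Count downstream along the G-rich strand from the motif's 3′ end. Place each amplicon midpoint D − L bp into the flank, where D is a common distance and L is the intervening length. With D at 330 bp, keep your parent pair and centre a new, insert-specific pair 220 bp into the flank, give or take 20 bp.

Calibrate both pairs on each line's genomic DNA. Normalize to a strong endogenous origin in the same preparation, accounting for copy number, and measure background about 5 kb away.

The twofold figure rests on little evidence and cannot serve as a correction. Run both pairs on all clones and plot enrichment against distance, adding positions as needed. Overlapping curves suggest equal strength, while a consistent excess at several matched distances supports your inhibitor. If the peak shifts or broadens, one amplicon cannot rank the origins.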